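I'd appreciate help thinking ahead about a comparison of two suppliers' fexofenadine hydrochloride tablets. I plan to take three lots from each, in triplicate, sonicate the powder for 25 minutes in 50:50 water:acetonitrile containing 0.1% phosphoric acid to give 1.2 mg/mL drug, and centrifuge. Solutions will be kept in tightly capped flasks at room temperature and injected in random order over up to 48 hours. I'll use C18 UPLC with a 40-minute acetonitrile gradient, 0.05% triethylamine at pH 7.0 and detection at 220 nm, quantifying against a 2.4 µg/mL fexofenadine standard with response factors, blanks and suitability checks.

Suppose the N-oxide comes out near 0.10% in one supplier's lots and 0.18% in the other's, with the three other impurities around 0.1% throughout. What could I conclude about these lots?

My first question is whether the N-oxide could form in the flask. Fexofenadine is a tertiary amine, and excipients such as povidone can carry peroxides, so different formulations could generate different amounts after extraction. Sonication can also produce traces of peroxide. To explain the gap, that would have to make about 1 µg/mL of extra N-oxide in one supplier's solutions. However, oxidation needs the unprotonated amine, and 0.1% phosphoric acid holds it many pH units below its pKa. With trace oxidant at room temperature, I expect negligible conversion in 48 hours, and the minutes spent at pH 7 on the column add little. Random injection order would also expose any growth as a trend with solution age.

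I also wonder whether the acid could dehydrate the tertiary diaryl alcohol. That generally needs stronger acid or heat, and it would give a different product, so it is an unlikely explanation for a selective N-oxide difference.

Then I consider whether the peaks are large enough to compare. The two levels correspond to 1.2 and about 2.2 µg/mL, close to the 2.4 µg/mL standard, which represents 0.2%. With acceptable resolution and sensitivity in the suitability checks, the gap should be well beyond ordinary integration error. An imperfect response factor would scale both results equally and leave their ratio intact.

So, provided the three lots within each supplier agree, I would conclude that the second supplier's sampled tablets really contain more N-oxide, by about 0.08 percentage points or 1.8-fold, while the other three impurities are similar. The four impurities total roughly 0.40% and 0.48%. I would read this as a modest difference in oxidative impurity content, which could come from the drug substance, excipients, packaging, age or storage. It does not by itself establish poorer stability or a safety difference, and compliance depends on each product's specification.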